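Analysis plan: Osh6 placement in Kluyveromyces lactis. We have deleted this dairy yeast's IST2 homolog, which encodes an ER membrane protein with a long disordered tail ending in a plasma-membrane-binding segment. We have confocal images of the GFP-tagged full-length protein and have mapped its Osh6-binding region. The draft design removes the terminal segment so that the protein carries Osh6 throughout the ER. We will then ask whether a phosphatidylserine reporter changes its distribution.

The truncation will serve only as a comparison. Saccharomyces Ist2 lacking this end can mislocalize and apparently aggregate, even from its own promoter, so reporter changes could reflect lost protein. A substitute plasma membrane anchor rescues it but restores tethering. We will instead pilot untested grafts of the binding region, with spacers, onto a well-behaved ER protein. Laboratories report mixed results, so we will image every construct beside full-length protein and an ER marker. Reporter analysis will require a nuclear ring, no recurring stray puncta, and Osh6 recruitment above a binding-site mutant.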